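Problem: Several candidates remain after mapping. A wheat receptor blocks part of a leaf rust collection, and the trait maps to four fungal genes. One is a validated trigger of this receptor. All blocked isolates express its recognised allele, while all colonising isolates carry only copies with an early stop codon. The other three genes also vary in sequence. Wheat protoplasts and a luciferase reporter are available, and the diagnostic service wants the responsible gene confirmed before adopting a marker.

A hasty result could credit a neighbouring gene that merely lowers luciferase or harms cells without the receptor. The controls below prevent that mistake.

Pairwise screens can also miss a suppressor. That risk arises when colonising isolates keep an intact, expressed trigger, often outside the mapped interval, and it calls for testing each candidate with receptor plus trigger. Here the validated trigger is inside the interval, and its stop codon tracks colonisation throughout the collection. Nothing is left for a suppressor to explain, so use the ordinary pairwise screen.

1. Clone the candidate alleles from blocked and colonising isolates, including the truncated trigger. Omit signal peptides if recognition occurs inside the cell.
2. Transfect wheat protoplasts with reporter and receptor to set the baseline. Use wheat because another species may lack signalling partners, and reduce receptor DNA if it kills alone.
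3. Confirm that adding the recognised trigger allele lowers the signal. If it does not, fix the assay before interpreting any negative result.
4. Pair the receptor with every candidate allele at equal doses, using a neutral construct to keep total DNA constant.
5. Run matching wells without the receptor. A fall in these wells indicates toxicity or a general reporter effect.
6. Compare alleles within each protoplast preparation, and repeat with independent preparations. Receptor-dependent death caused only by the blocked isolates' allele indicates ordinary recognition. A binding assay cannot replace this step, because unrecognised variants may still bind.
7. Check that the proposed marker distinguishes the tested alleles and predicts phenotypes across the collection. Record any new variant as untested.

If the intact trigger kills only with the receptor and the truncated version does not, report loss of recognition and adopt the marker.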